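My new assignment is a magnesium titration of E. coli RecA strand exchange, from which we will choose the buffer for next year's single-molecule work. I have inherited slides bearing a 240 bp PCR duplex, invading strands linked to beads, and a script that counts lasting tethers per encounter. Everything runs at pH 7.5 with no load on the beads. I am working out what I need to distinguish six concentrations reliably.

I should replace the duplex with a gel-purified hybrid whose anchored strand has 35–40 unpaired nucleotides at each end, both stretches complementary to the invader. The inherited blunt target is nearly unreactive in this assay at pH 7.5, so I would probably be choosing a buffer from noise. Shortening the outgoing strand to create those tails should bring stable tethering to around 10–20% of encounters, with little capture in the absence of RecA. That range is only a provisional guide, so I will pilot one concentration first and include protein-free blanks throughout the titration.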